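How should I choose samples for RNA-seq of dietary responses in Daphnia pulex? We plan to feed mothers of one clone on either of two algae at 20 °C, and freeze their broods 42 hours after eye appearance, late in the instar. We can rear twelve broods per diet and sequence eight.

**Best answer:** Genetic background is the usual worry, but your single clone covers that. I would look instead at sampling by the clock just before a developmental transition. Individuals of equal age approach a transition at different speeds, and where expression is changing steeply, a small lag makes a large difference.

Your transition is the molt. If broods on one alga run behind, genes that rise before molting will look repressed by that diet.

Even precisely timed Daphnia broods can split into molt sub-stages that outweigh a treatment such as predator cue, so choose by measured phase. Extract each brood separately and assay kkv and nvd1, both low after molting and high in premolt, by RT-qPCR against stable reference genes. Send broods with matching levels from both diets. This prescreen is untested, so confirm it by overlaying the markers' sequencing counts on a principal component plot. Compare diets only within sub-stages where both are replicated, and include a score from the two markers in your model to absorb the remaining phase variation.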